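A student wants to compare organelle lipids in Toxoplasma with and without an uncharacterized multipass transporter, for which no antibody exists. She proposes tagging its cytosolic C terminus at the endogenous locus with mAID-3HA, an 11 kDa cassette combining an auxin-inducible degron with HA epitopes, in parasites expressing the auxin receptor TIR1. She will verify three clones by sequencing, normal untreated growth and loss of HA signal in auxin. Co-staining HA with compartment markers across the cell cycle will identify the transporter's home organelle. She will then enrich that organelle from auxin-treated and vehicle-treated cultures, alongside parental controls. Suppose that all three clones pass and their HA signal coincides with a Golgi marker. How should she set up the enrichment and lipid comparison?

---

Enriching the Golgi follows naturally, provided that the untagged transporter lives where the tagged one does. None of her checks measures that, so it is worth asking whether they could all pass with the protein in the wrong place.

A clonal accident is unlikely with three sequenced clones, and imaging across the cell cycle guards against mistaking a transient location for a permanent one. But all three clones carry the same cassette on the same cytosolic tail. From general cell biology, such tails often hold sorting signals, and some, notably the dilysine signal for retrieval from Golgi to endoplasmic reticulum, work only at the extreme C terminus. A fusion could therefore strand an ER resident in the Golgi, or hinder the exit of a protein bound for a later compartment.

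Would normal growth exclude this? Only if growth required correctly located transporter, which is unknown, and even then a small correctly placed pool might suffice. Loss of HA in auxin shows only that the fusion is degradable. Worse, if tagging has already removed the transporter from its working site, vehicle and auxin cultures could both be deficient there, giving a convincing but false negative.

Many C-terminal fusions localize properly, and the Golgi may well be right. Still, it is also just where a retrieval failure could leave the protein, and I think that risk is too large to build the lipidomics on.

She should therefore hold off on Golgi enrichment and first make an endogenous line with a small epitope in a predicted loop or other tolerant site, leaving the C terminus native. If it also marks the Golgi, she can proceed with reasonable confidence. If it differs, she should treat the Golgi assignment as unsupported and relocate the degron until the two tags agree.

She can then enrich the agreed compartment from degron and TIR1 parental parasites, each given auxin or vehicle, in independent cultures harvested soon after depletion. The result to seek is an auxin-dependent change in lipid composition exceeding that in the parent.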